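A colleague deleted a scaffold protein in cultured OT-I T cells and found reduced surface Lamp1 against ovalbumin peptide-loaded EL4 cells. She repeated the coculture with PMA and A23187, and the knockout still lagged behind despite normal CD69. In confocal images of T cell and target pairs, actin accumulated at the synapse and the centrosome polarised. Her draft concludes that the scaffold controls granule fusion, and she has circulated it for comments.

Reading failed drug rescue as a late secretory block is conventional, but it skips a requirement. The drugs bypass proximal TCR signalling, while the extra degranulation driven by targets still needs integrins. Cells lacking talin secrete poorly yet retain CD69 induction, synaptic actin and centrosome polarisation. Her images also include only cells that managed to attach. I recommend five steps.

First, she should measure Lamp1 and CD69 at 90 minutes in unstimulated cells and with drugs, loaded EL4 cells, or both. She can start at 10 ng/mL PMA and 1 µM A23187, titrate the peptide, and include 10 µg/mL LFA-1-blocking antibody alongside an isotype control. Results elsewhere are mixed, so these wells must establish whether the dependence holds for her. She should also stain her targets for ICAM-1, since ineffective blockade leaves other integrins possible.

Second, and most importantly, she should calculate Lamp1 with drugs and EL4 cells minus Lamp1 with drugs alone. Selective loss of this difference favours a contact defect. A diminished drugs-only response favours a secretory defect, provided controls are well above background.

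Third, she should mix differently labelled T cells and targets 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Double-positive flow events divided by all T cell events gives the conjugated fraction.

Fourth, she should compare peptide-MHC beads with beads bearing peptide-MHC and ICAM-1 together. The ligands must share a bead. An absent boost implicates the LFA-1 pathway.

Fifth, if integrins are implicated, she should assess binding through ICAM-1 adhesion and pulling through DNA tension probes. Any distinct role for force deserves caution, because conjugation and secretion tend to fall together.

Granule studies follow if contact is intact. For now, the draft can say that the scaffold is needed for efficient target-induced degranulation, that bypassing proximal TCR signalling gives no rescue, and that adhesion, granule delivery and fusion remain candidates.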